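Dear student,

A large effect in one part looks small once it is combined with parts that barely respond.

People watching a rubber hand brushed beside their own can feel that both are theirs. A wrong-sided rubber hand weakens that ownership but seems to spare the doubled touch, so averaging the two ratings obscures the change.

Likewise, the enzyme Akt appears to alter only the few protein complexes that it binds. Examine every complex in a cell extract together and nothing seems to happen. You have to isolate the bound ones.

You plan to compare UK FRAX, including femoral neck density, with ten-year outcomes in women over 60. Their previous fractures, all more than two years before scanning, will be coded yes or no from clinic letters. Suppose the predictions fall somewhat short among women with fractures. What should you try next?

Look inside that "yes". Women with spinal or repeated fractures may resemble the bound complexes, or the ownership rating, with everyone else diluting their excess. A blanket correction would then leave them underestimated.

For Canadian FRAX with density, the remedy is known. Multiply major osteoporotic probability by 1.3 for a clinical vertebral fracture or at least two fractures, multiply hip probability by 1.7 for at least two, and leave a lone hip fracture unchanged.

Britain may differ, so recode your letters into those groups. Derive observed-to-predicted ratios in a random two-thirds, treating death as a competing risk. Keep those clearly different from one, and test them in the remaining third.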